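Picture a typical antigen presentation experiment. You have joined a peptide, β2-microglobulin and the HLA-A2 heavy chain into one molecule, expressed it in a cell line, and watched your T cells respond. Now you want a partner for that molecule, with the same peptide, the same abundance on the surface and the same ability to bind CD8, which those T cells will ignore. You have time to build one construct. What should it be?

T cells are so sensitive that a partly damaged ligand can still activate them. A published hotspot mutation such as K66A may therefore leave recognition, and it can also lower surface expression, even with the peptide tethered. Change valine 152 of the mature heavy chain to glutamate instead. V152E can abolish responses that survive other helix substitutions. Its support extends to just two unrelated specificities, so check yours: at high expression matched to wild type, CD107a, IFN-γ and TNF must all fall to the background seen with untransfected cells.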